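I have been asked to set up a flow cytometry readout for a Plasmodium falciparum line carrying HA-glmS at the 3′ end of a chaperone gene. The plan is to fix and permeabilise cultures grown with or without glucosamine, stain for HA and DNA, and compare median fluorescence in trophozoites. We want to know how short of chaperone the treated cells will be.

Short compared with what? I need the untagged parent, where anti-HA gives only background. This cassette more than doubles baseline protein at pfut in 3D7 trophozoites. Whether my locus shifts is an open question, but a similar rise would make a halved signal roughly normal.

I'll grow parent and clones with and without 5 mM glucosamine, follow growth for three cycles, and confirm that the parent is unaffected. At about 120 hours I'll stain matched stages with a flow-validated antibody to the native chaperone. Using background-subtracted medians, I'll multiply the baseline (untreated tagged/untreated parent) by the fraction remaining (treated tagged/untreated tagged).

Why would a cassette raise expression? The glmS sequence might stabilise the RNA or increase transcription, or any insert there might disturb native 3′ regulation. None of these is established, and my parental comparison won't separate them. It corrects the interpretation whichever applies, so the plan stays the same.

I'll report the product, and seek deeper depletion if it comes out close to one.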